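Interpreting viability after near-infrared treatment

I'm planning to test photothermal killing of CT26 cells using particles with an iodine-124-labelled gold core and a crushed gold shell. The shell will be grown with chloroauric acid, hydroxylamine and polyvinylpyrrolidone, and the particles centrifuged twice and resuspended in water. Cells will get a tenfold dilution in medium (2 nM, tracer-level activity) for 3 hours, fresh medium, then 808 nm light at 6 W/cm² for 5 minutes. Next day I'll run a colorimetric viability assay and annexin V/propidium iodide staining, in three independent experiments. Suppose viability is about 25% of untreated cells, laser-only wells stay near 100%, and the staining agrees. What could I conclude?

Your laser-only wells exclude killing by light alone, which leaves the question of whether the particles could kill in the dark. To explain your result, they would have to eliminate about three quarters of the viable signal after a 3 hour exposure. Polyvinylpyrrolidone-coated gold is generally well tolerated, and two spins, dilution and a medium change should leave little hydroxylamine or soluble gold. Tracer iodine-124 should deliver far less than the radiation dose needed for next-day killing, and 10% water is only a mild osmotic stress. Toxicity on that scale is unlikely.

Retained gold could also absorb at the assay wavelength, but that would tend to inflate apparent viability. The agreeing annexin V/propidium iodide staining shows that the drop reflects real death.

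You could reasonably conclude that particles plus 808 nm light reduce CT26 viability by about 75% under these conditions, most likely through photothermal heating, as expected for a rough gold shell at 6 W/cm². Particle-treated wells kept in the dark would document the light dependence directly, and I would expect them to stay near untreated values.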